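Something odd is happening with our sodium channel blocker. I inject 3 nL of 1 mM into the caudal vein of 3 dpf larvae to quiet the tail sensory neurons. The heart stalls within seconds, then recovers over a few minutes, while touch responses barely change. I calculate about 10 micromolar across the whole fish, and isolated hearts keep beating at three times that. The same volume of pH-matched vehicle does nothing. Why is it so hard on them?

The heart is almost certainly seeing far more than 10 micromolar. Your calculation assumes the drug has spread through the whole fish, but the caudal vein delivers it straight to the heart. Larval blood volume is only on the order of 100 nL, so your 3 pmol gives around 30 micromolar even after mixing, and the first pass could reach hundreds. That would block cardiac sodium channels within seconds, with recovery as the drug redistributes. The tail neurons get only the diluted remainder, and stalled circulation delays even that.

The quickest test is to give the same dose as ten small pulses over five minutes. If the heart keeps beating, the peak was responsible. You can also expose isolated hearts briefly to 100 to 300 micromolar and look for the same reversible stall. If they tolerate that, consider a drug-triggered reflex or greater sensitivity in the intact animal.

Slower delivery may spare the heart without silencing the neurons, so I'd change the route:

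- My first choice is 0.5 to 1 nL under the tail skin beside the test area, away from the vessels. Compare 0.1, 0.3 and 1 mM, with fluorescent dextran to reveal accidental entry into the blood.
- For a wider area, embed the head and trunk in agarose and perfuse the free tail, with flow directed away from the head. A small skin nick helps if the compound penetrates poorly.
- If any blocker will do, tetrodotoxin is an option locally, but zebrafish cardiac channels are much more sensitive to it than mammalian ones, so keep watching the heart.

Test head and tail touch before dosing and every minute or two afterwards. A larva that ignores tail touch but still swims normally after head touch has the sensory block you want, while losing both suggests motor or systemic block. If no dose separates them, move to a genetic silencer, such as tetanus toxin light chain driven in Rohon-Beard neurons.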